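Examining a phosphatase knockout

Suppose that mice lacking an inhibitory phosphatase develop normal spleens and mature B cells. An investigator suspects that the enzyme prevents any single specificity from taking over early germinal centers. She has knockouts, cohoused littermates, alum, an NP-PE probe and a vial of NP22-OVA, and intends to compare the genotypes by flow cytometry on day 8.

She should change the antigen first. NP22-OVA lets NP binders dominate so completely that a further advantage can be invisible, even in mixed chimeras. Instead, pilot conjugates near 3 and 9 NP per OVA, choosing an OVA-dominant and an NP-dominant preparation that each sustain both populations. Immunize both genotypes with each, and stain germinal center cells for NP and OVA binding. For every mouse, divide the normally dominant frequency by the subdominant one. If the phosphatase restrains dominance, knockouts should lean further toward OVA with the lighter conjugate and toward NP with the heavier.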